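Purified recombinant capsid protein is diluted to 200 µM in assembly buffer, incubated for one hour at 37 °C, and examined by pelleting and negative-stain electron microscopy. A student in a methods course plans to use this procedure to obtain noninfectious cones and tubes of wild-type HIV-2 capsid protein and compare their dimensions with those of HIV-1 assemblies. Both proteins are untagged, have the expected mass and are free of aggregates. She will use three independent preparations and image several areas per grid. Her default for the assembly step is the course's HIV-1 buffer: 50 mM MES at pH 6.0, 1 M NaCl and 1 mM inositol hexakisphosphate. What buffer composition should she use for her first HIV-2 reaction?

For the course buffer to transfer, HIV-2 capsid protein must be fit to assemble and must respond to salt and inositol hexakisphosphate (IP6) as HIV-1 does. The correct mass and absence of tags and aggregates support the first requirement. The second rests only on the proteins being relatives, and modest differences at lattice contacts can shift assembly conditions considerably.

If those contacts are weaker in HIV-2, I should consider which salt would best strengthen them. Electrostatic screening is already extensive at 1 M, so there is more to gain from changing the ion than from adding more. Glutamate, a common cellular anion, usually stabilizes protein complexes better than chloride because it disfavors exposed protein surface. IP6 can stay, since its binding site is conserved.

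General chemistry takes me only as far as that candidate. The rest depends on experimental results that are still sparse: wild-type HIV-2 capsid protein is liable to remain unassembled across a wide range of NaCl concentrations, yet commonly assembles quickly in molar glutamate. It also tends toward small spheres in acid, with the desired cones and tubes appearing around pH 7. Why the anion matters so much remains unclear, and experience across laboratories is mixed, so she needs to verify the outcome locally.

For the first reaction I would choose 50 mM potassium HEPES at pH 7.0 with 1 M potassium glutamate and 1 mM IP6. After the hour at 37 °C, she should compare pellet and supernatant on a gel and look for regular particles on a grid before starting the dimensional comparison.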